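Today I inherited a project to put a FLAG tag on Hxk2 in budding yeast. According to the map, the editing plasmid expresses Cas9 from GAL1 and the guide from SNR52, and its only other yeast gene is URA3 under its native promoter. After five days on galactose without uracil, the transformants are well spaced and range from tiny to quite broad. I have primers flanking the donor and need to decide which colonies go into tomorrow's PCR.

Does size matter here? It would if the plasmid carried two GAL1 promoters, because they can recombine and give large, poorly edited colonies. In that case I would choose small ones. But this guide runs from SNR52, leaving a single GAL1 copy with no partner on the plasmid. Such vectors can give mixed sizes too, and that alone is no reason to prefer the tiny colonies. I will pick well-separated colonies as I normally do, whatever their size, screen them with the flanking primers and sequence the clean positives.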